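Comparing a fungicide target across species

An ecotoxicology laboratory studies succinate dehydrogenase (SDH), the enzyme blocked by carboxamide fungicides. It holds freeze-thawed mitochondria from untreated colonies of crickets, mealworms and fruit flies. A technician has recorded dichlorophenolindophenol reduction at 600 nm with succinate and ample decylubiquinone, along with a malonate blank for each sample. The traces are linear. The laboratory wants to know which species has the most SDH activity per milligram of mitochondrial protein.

Decylubiquinone causes trouble when the quantity sought is the potency of a quinone-site inhibitor. The two compete, and inhibition is understated. Such work calls for succinate:cytochrome c reductase without extra quinone, at matched activity and with a glycerol-3-phosphate control.

These insects were untreated, however, and no fungicide enters the cuvette. The quinone has no inhibitor to displace, and a generous supply is just what a measurement of enzyme capacity requires. The existing traces can be analyzed in the ordinary way.

Subtract the malonate blank from each rate of absorbance loss. With a 1 cm light path, specific activity in µmol per minute per milligram is (corrected ΔA per minute × reaction volume in mL)/(19.1 × mg protein), where 19.1 is the dye's millimolar extinction coefficient. Confirm that halving the protein halves the rate, then compare species across independent preparations assayed at the same temperature and pH. Because contaminating protein lowers specific activity, the mitochondria should be of comparable purity.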